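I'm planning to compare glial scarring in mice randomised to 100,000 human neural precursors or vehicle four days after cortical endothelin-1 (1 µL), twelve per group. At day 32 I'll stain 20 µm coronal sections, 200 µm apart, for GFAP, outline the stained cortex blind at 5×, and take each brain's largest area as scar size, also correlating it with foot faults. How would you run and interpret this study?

My first question is whether one section can represent a three-dimensional scar. A standard endothelin-1 injection makes a compact lesion, roughly 1 to 2 mm across, so I'd expect five to ten sections through it. Missing the centre by at most 100 µm costs only a few percent of the area. To mislead, treatment would have to change the scar's length independently of its cross-section, which seems unlikely for such a focal injury.

I also wonder about grafted cells expressing GFAP. They would have to extend the outer boundary to inflate the outline, and survivors usually sit in or beside the lesion, so I expect little effect. A human nuclear stain on adjacent sections would show where they are.

I'd run it as planned, with matched staining and exposure, a fixed boundary rule and consistent handling of cavities. Summing the areas and multiplying by 0.2 mm provides a cheap volume cross-check. I'd compare one maximum per mouse and relate it to foot faults per step, adjusting for group. A smaller area would indicate less extensive gliosis, possibly through a smaller infarct, while similar areas would leave room for functional benefit by other routes. A correlation would link scarring to impairment without establishing cause.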